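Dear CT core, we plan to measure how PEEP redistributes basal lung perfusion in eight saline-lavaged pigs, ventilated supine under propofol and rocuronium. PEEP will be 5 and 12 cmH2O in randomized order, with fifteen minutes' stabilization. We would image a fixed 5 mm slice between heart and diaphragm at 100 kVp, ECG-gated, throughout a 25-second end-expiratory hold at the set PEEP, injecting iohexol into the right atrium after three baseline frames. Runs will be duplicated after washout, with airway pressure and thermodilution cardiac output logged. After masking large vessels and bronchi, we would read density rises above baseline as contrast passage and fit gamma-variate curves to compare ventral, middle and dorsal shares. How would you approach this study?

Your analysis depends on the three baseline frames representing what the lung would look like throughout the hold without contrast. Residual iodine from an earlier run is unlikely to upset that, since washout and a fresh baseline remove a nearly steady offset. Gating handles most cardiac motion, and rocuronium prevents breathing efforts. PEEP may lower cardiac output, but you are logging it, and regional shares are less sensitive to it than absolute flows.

What else could change the density of a fixed slice? During ventilation, gas content changes and the lung slides through the plane, bringing in tissue of a different density. The gradient responsible is not consistent across laboratories and needs checking whenever changes within a breath are measured. Here, however, every frame comes from one end-expiratory hold at the set PEEP in a paralysed animal. With no tidal movement, the baseline and enhanced frames show essentially the same tissue, so there is no displacement to correct.

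Lavaged lung can lose some air during a hold, but you maintain PEEP, and gradual collapse gives a continuing climb, whereas a bolus peaks and washes out. A serious problem should therefore be visible in the curves you already collect. Changing PEEP also moves the lung somewhat, but that happens before each run's baseline and cannot be mistaken for enhancement. Your result will describe ventral, middle and dorsal shares at that basal level, which suits the question.

I would run the study as planned and read the transient rises as contrast passage. As routine quality control, check that logged airway pressure stays flat and that each curve falls back towards baseline.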